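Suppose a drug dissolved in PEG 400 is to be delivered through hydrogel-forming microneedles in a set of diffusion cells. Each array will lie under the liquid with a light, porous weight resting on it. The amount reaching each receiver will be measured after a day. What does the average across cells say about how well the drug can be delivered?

Embedded arrays deliver some amount D, while displaced ones deliver almost nothing. With a fraction f embedded, the mean is about fD, so it mixes delivery with retention. Light, loose weights can leave f below one. If needles escape before swelling, a fixed cover should help, and a rigid open grid clamped over a 0.5 mm spacer does retain most arrays. Compare both restraints in several identically inserted cells, and estimate D only from arrays found embedded at dismantling. Keep the weight if all stay in, and otherwise choose the grid if it raises f.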